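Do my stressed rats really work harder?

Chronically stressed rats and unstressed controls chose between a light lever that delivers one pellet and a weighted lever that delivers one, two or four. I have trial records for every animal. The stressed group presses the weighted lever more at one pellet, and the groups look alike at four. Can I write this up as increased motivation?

First look for rats that chose the weighted lever on every trial. A surplus of them raises low-reward effort and can hide a high-reward deficit in their groupmates, and random effects may not fix that. Count them by group, compare the counts with Fisher's exact test, and report the same model with and without them. Both fits matter because exclusion selects on the outcome. Such responders can be about three times as common in human patients as in controls, but the evidence is mixed and may not transfer, so check your own animals. Unvarying choice need not mean motivation.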